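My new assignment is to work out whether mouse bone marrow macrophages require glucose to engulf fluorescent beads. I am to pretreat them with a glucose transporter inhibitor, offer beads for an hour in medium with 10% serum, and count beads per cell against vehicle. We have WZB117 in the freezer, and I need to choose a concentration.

The natural first move is to pick a small dose that kills nothing and trust the mitochondria to keep working. But survival tells me little about respiration. In activated human CD4+ T cells, tested briefly without serum, this compound reduces oxygen use at just 1 µM and needs 100 µM to halt glycolysis. Laboratories differ in what they find, and the effect isn't established for macrophages or serum, so I have to look.

I'll measure baseline oxygen use and acidification in flux medium with 1 mM glutamine, free of glucose, serum and bicarbonate. Separate wells get vehicle or 1, 5, 12.5, 25, 50 or 100 µM for 24 minutes. Glucose follows at 1 g/L, then 2-deoxyglucose at 4.5 g/L to show the acid is glycolytic. I'll repeat the comparison with my serum and exposure time, checking viability.

I need most glucose-driven acidification gone in living cells. Any oxygen shift from time-matched vehicle before glucose, or any deficit afterwards, disqualifies the dose. If that eliminates them all, I'll try the bead assay with glucose removed and then restored.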